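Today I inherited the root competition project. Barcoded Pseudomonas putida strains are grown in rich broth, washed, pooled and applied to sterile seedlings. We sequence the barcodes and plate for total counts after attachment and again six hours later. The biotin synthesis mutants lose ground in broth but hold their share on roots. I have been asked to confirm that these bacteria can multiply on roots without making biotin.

I first need to ask what the cells contained on arrival. Broth supplies biotin, washing leaves the internal pool, and enzymes reuse it. A load Q lasts about log2(Q/Qmin) doublings, with Qmin the minimum required on roots. A sixteenfold excess would buy four doublings, and no barcode would shift meanwhile. The broth defect tempts me to call the cells empty, but life on roots may demand less.

So the preculture is what I must change.

First, I'll check that each mutant needs biotin in defined medium. If it does, leaving biotin out altogether will give me no usable inoculum.

Second, I'll titrate to a level that caps yield but leaves the cells viable.

Third, I'll grow mutants and wild type in that medium at both limiting and plentiful biotin, so I can distinguish depletion from the change of medium. I'll grow them separately to prevent sharing.

Fourth, I'll apply each pool with and without extra biotin. That dose needs its own titration and may be far higher.

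Fifth, I'll estimate each strain's count as barcode fraction times total count, then calculate log2(final/initial) from the post-attachment sample. Attachment gets a separate score because depletion could weaken it.

Sixth, I'll sample over many more generations and watch for mutants leveling off.

If only depleted mutants drop out and biotin saves them, their reserves probably hid a requirement. If biotin doesn't help, I'll consider starvation injury, failed delivery or another job for an intermediate, testing the last with early and late pathway blocks. If they keep up throughout, I'll confirm that with each mutant alone, since neighbors could feed them, before calling the steps dispensable.

The support for this masking is narrow and inferred from growth, so I'm treating it as something to exclude. For now, I can say only that broth-grown mutants showed no defect in six hours.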